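Dropping a whole cocktail of additives, and changing the base medium, can multiply the dopamine neurons obtained from reprogrammed glial progenitors roughly tenfold. Fibroblasts, I read, depend on that cocktail. Glia possibly need less help because they're closer to neurons already.

Eggplant culture echoes this. Certain genotypes give only unorganised tissue from their anthers on the usual medium, but embryos on a dilute alternative, for unknown reasons. In each case, a borrowed recipe makes capable material look poor.

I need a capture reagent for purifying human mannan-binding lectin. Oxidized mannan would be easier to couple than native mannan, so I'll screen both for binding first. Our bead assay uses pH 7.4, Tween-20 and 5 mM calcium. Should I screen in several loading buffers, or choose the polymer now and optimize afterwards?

Choosing first means eliminating candidates under conditions that may suit only one, and the loser never gets optimized. Oxidized mannan corresponds to the glia or the stubborn genotype, and calcium to their medium. I could discard a usable reagent.

I'll screen in several buffers. Unlike the glia, this candidate needs more of something: 5 mM calcium can understate its binding, however greatly that exceeds its carboxylates. At 30 mM and above it regains some ground, by an uncertain mechanism, though I shouldn't expect parity. I'll titrate both polymers with blanks at 5, 30 and 100 mM, washing and detecting at the same levels, then judge whether the gap at the plateau is worth the easier coupling.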